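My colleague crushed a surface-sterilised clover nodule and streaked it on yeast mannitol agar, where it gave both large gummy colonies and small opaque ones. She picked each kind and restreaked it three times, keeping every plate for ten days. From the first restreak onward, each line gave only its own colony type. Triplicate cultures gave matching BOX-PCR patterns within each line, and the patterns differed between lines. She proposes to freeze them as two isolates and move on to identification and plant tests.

Ordinary streaking assumes that a colony grows from one cell, and its weakness is that different bacteria can cling together and found a single colony. The warning signs are two types that keep reappearing from single colonies, even after nodule passage, or fingerprints that disagree markedly between replicate cultures. Such a culture should be treated as a suspected mixture. A colony is then vortexed at maximum speed for five minutes in buffer with sodium deoxycholate, and its descendants are tested for breeding true.

Here, however, the two types appeared together only on the original nodule plate. Each bred true as soon as it was picked, so streaking has already separated them. The reproducible fingerprints agree, and ten days allowed time for slow growers to appear. A detergent treatment would have nothing to resolve.

Her plan is sound. She should freeze the lines separately, sequence their 16S rRNA and housekeeping genes, and inoculate clover with each line alone alongside uninoculated controls. A line that fails to nodulate is still worth keeping as a possible companion organism.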